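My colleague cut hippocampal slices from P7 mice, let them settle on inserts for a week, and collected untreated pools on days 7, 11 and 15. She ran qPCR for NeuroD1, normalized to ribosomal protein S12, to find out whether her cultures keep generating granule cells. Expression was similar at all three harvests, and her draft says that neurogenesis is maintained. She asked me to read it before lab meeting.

The whole claim rests on NeuroD1 mRNA from homogenized cultured tissue. Although NeuroD1 marks differentiating progenitors in vivo, its bulk level in slices can remain near baseline for two weeks while granule cell production falls about 90%. Her flat line therefore cannot show maintenance. Her first harvest also comes too late, because much of the decline is over by day 3.

I would ask for three changes.

1. Replace NeuroD1 with DCX, adding Hes5 if there is enough RNA.
2. Repeat the series with freshly cut slices and days 1, 3, 7 and 15, pooling four to six slices per sample. Take ΔCt as target Ct minus S12 Ct, and plot 100 × 2^−(ΔCt − mean day 0 ΔCt).
3. Give sister slices BrdU for 48 hours from day 0 or day 7, culture for 14 more days, and count BrdU/Prox1 double-positive cells per dentate area.

She should expect both transcripts to roughly halve by day 3 and later reach 20–30% of baseline. Those figures are provisional and understate the neuronal loss, so any statement about production should come from her counts.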